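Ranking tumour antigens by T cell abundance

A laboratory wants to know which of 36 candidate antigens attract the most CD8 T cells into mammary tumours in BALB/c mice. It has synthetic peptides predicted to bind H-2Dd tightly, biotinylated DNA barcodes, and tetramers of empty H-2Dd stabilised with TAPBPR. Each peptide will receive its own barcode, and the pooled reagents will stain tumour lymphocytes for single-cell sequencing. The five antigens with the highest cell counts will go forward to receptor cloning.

Load each tetramer overnight at 4 °C, using a tenfold molar excess of peptide over MHC monomer. TAPBPR widens the groove, and even tight binders load slowly onto chaperoned H-2Dd. An hour leaves bound TAPBPR that washing cannot remove, and half-maximal staining then takes roughly 2.5 times more reagent. Leftover chaperone also catalyses exchange, so pooled peptides could move between barcodes and corrupt the ranking. Do not count on warmth or extra peptide to save time.

With barcodes attached, block with a tenfold molar excess of biotin for one hour at room temperature. Wash each specificity separately with about 1,000 volumes of PBS on a 100 kDa spin filter.

Run the retained material on SDS-PAGE beside a no-peptide control, and pool only preparations that have lost the TAPBPR band at 45–50 kDa. Where it persists, extend loading, verify peptide binding and wash again.

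The staining penalty is known from only one peptide and may vary. Where cognate T cells exist, titrate against refolded and irrelevant-peptide tetramers before trusting the counts.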